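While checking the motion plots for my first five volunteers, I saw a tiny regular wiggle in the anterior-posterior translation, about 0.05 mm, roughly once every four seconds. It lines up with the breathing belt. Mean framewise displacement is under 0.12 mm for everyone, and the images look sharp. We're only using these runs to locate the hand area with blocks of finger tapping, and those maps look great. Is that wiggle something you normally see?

Yes, that's normal, and yours is small. Chest movement slightly changes the magnetic field with each breath, shifting the image along the phase-encoding direction, which is usually anterior-posterior. Motion correction reports this as translation, along with a little real nodding. One cycle every four seconds is an ordinary 15 breaths a minute.

It's much faster than your tapping blocks and tiny compared with a voxel, so it won't affect where you locate the hand area. There's no need to filter it or rescan anyone. Keep your current processing and carry on with the next volunteers.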